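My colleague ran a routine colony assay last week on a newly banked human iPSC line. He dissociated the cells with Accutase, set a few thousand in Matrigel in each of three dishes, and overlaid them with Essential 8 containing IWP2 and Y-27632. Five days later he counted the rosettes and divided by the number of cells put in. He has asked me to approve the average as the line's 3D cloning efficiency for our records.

Colony counts from sparse gels reflect how well the seeding medium keeps lone cells alive, as well as what the line is capable of. Essential 8 supplies no albumin, and under these conditions cells go on dying despite Y-27632. His average may therefore undersell the line. Agreement among his dishes would not rule this out, because they all received the same medium.

Before approving the entry, I would ask for a repeat with human or bovine serum albumin at 10 mg/mL together with 10 µM Y-27632. Both belong in the cell suspension and in the overlay. The albumin can come out after 24 hours, while 2 µM IWP2 stays to the end. He can expect survival roughly matching that with 10% CloneR.

This advice rests on limited evidence, and not every laboratory sees the gain. The repeat should therefore cover his original condition, albumin without inhibitor, the combination, and CloneR, with three dishes apiece. He should record 100 × day 5 colonies / cells seeded for each, with the supplements written beside the figure.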